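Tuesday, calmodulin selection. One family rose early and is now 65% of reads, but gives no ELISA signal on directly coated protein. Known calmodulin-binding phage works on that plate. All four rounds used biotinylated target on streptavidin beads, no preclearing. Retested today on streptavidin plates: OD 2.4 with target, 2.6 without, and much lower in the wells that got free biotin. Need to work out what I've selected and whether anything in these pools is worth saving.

I've almost certainly selected a streptavidin binder. It doesn't need calmodulin, and competition by biotin points to the biotin pocket. Four rounds on the same beads without preclearing would favor that, but real binders may survive in the earlier pools.

1. I'll check the family for known streptavidin-binding motifs, exclude it and its relatives, and rerank the remaining reads across rounds.
2. I'll test each round's pool on directly coated calmodulin with 1 mM calcium, then pick 48 clones from the best. A blank pool could still hide rare binders.
3. I'll reselect from round 1 or 2 for two rounds, preclearing twice on bare beads for 30 minutes and blocking target-loaded beads with free biotin. The other round will use directly coated calmodulin, so streptavidin binders lose their advantage.
4. I'll bind and wash in TBS with Tween and 1 mM calcium, then elute with 5 mM EGTA to favor calcium-dependent binders. If I want calcium-independent ones too, I'll collect a separate acid elution.

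Anything that binds calmodulin in both formats, but not streptavidin alone, is worth keeping. If nothing does, I'll restart from the naive library with these precautions.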